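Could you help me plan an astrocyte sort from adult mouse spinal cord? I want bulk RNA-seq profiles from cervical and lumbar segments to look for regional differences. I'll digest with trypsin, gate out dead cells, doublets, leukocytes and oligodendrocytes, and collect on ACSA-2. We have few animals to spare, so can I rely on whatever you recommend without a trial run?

Most people collect every ACSA-2-positive event, but in papain-dissociated adult mouse brain, including intermediate events raises neuronal and endothelial markers, despite those exclusions and poor neuron survival. Taking only high cells lowers both, leaving traces.

You can rely on keeping your exclusions and checking both marker sets in every library. The narrower gate's benefit isn't established for trypsin-digested cord, so it needs a trial. Compare high-only, high-plus-intermediate and unsorted samples by qPCR for Aldh1l1, Snap25 and Pecam1, recording yields. Adopt high-only sorting for both regions if it proves cleaner and yields enough RNA.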